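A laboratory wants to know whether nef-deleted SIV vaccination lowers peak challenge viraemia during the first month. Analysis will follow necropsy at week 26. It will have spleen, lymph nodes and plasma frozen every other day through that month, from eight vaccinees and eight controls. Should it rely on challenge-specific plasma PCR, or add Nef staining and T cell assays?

An early event is being assessed half a year later, which invites underestimation if the evidence clears meanwhile. In vaccinated macaques, late PCR can miss a controlled infection, leaving Nef staining or Nef-specific T cells as its probable traces.

For clearance to hide a peak, however, the peak must fall in an unsampled gap. Here plasma covers the whole month at short intervals, and freezing preserves each sample's RNA whatever the animal's immune system does afterwards. The analysis is late, but the observations are early.

The laboratory should use plasma PCR. It should quantify challenge RNA across each series, take each animal's highest value, and compare the groups, reporting undetectable values as below the assay limit.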